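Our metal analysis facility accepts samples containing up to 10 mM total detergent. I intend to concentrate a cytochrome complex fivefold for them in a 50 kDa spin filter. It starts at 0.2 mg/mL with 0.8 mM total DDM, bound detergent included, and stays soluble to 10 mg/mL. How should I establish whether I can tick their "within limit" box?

Aggregation is the common worry, but you'll reach only a tenth of a concentration known to be soluble. You are also relying on an additive's level after filtration, which size ratings predict poorly. Whatever the micelle mass suggests, dilute DDM passes 50 kDa polyethersulfone but accumulates on 50 kDa regenerated cellulose or 30 kDa polyethersulfone. This unexplained dependence on device, along with starting concentration, can spoil an estimate.

To spoil your answer, however, it would have to carry you across the limit, and no filter can retain more than everything. Do the usual worst-case sum: five times 0.8 mM is 4 mM. Use whichever 50 kDa unit you have, and tick the box.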